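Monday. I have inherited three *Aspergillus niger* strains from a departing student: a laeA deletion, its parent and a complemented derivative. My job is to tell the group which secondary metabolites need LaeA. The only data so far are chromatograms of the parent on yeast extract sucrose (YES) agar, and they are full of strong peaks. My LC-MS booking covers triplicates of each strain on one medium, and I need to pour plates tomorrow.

Those peaks tempt me, but I need plates on which production still requires the regulator. On YES, a strain without LaeA goes on making asperrubrol, atromentin and JBIR86. On Czapek yeast autolysate (CYA) agar, all three require it. YES could hide around half of the affected compounds, while CYA should cost me only a couple of peaks. I will pour CYA.

Per liter, I need 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g each of KCl and MgSO₄·7H₂O, 10 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.

After seven dark days at 25 °C, I will extract three plugs per plate with ethyl acetate, dichloromethane and methanol, dry the extracts and redissolve them in methanol. I will look for gains as well as losses, and trust those that complementation reverses.

My report must say "on CYA." This medium effect is known from only one lineage, so I will check ours on YES if more instrument time opens up.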